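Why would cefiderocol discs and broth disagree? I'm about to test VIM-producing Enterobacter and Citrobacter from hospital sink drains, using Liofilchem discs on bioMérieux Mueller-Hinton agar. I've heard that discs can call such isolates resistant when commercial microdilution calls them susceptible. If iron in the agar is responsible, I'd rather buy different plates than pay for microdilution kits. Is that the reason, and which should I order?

Nobody has shown the cause. Iron in the agar is one candidate, as are the disc brand and minimum inhibitory concentrations (MICs) lying near the breakpoint. It is also possible that the commercial kit reads low. New plates therefore cannot be assumed to solve anything, and you should order the microdilution supplies.

The disagreement is large in NDM- and VIM-producing Enterobacterales, chiefly Klebsiella pneumoniae. With your discs and agar, about three quarters of those falling below EUCAST's area of technical uncertainty can be expected to test susceptible by kit. That is reason enough to take the precaution with your drain isolates.

Accept clearly susceptible zones, and retest every uncertain or resistant one in iron-depleted, cation-adjusted Mueller-Hinton broth or a validated kit. Include E. coli ATCC 25922 as a control, and call MICs of ≤2 mg/L susceptible under current EUCAST criteria.

If several isolates with small zones come out susceptible, send a few for reference MICs. Keep the kit if those agree, and otherwise move to reference microdilution. Spend the money on broth testing and keep your present plates.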